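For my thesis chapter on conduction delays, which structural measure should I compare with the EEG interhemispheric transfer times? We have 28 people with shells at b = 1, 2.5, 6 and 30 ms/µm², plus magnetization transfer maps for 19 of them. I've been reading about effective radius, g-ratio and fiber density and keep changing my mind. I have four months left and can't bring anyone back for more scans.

Use effective radius as your primary measure. Conduction velocity scales roughly linearly with caliber, you have it for all 28 people, and your b = 6 and 30 shells suit the estimate. Fiber density has no direct link to velocity, while g-ratio varies little in healthy adults and would leave you with 19.

Choose one callosal segment to match your task, such as the splenium for visual transfer. Correct for the noise floor, average the powder-averaged signals across that region and fit the radius there. Then test one prespecified relationship, transfer time against tract length divided by radius. Treat this as a relative delay, because effective radius is dominated by the largest axons and may also reflect glial processes. Keep g-ratio as an exploratory analysis in the 19, noting that magnetization transfer needs calibrating to myelin volume.

Spend the first two weeks checking split-half reliability of both the EEG latencies and the radii, before looking at their correlation. The radius needs very strong gradients, around 300 mT/m. If yours were much weaker or the fits are unstable, fall back on tract length and intra-axonal signal fraction from the lower shells, presented as a structural association.

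Even a reliable radius needn't be purely axonal. If time and SNR allow, compare it with the radius from the spherical variance (the second-order harmonic norm) of the same two shells, using parallel diffusivity fitted at b ≤ 6. They must agree if the model holds, so report both if they differ systematically, treating neither as free of glia.

With 28 people, you have about 80% power for a correlation of 0.5, so report confidence intervals and frame the chapter so that a null result is still worth reading.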